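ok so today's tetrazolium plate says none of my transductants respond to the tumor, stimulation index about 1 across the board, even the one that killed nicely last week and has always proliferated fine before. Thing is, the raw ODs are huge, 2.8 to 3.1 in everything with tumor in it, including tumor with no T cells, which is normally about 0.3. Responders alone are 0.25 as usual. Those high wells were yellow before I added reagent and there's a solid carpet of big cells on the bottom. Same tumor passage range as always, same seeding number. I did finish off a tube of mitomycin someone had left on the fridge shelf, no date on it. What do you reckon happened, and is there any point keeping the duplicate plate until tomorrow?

The mitomycin almost certainly failed to arrest the tumor. It loses potency in solution, especially in the light, and that tube may not have been the concentration you assumed. Yellow medium, a carpet of big cells and tenfold higher tumor-only ODs all mean the tumor kept growing and swamped the reading. This plate tells you nothing about your transductants.

The duplicate isn't worth keeping for tetrazolium, as it will only be more overgrown, and subtracting background won't rescue a saturated signal. If you want something from it, take the supernatants today for an interferon gamma ELISA. A clear rise over tumor with control T cells would show recognition, though a negative means little in exhausted medium.

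Repeat with fresh mitomycin C at your usual dose (typically 25 to 50 µg/mL for 30 to 60 minutes at 37°C), then wash three times so carryover doesn't inhibit the T cells. Keep dated, light-protected, single-use aliquots. Include last week's killer and a bead or anti-CD3 control, and look at the tumor-only wells on day two. They should stay near their starting density and finish around 0.3.

If the tumor grows through fresh drug too, thaw a new vial and titrate the dose, or irradiate at around 50 to 100 Gy, checking arrest on tumor alone first.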